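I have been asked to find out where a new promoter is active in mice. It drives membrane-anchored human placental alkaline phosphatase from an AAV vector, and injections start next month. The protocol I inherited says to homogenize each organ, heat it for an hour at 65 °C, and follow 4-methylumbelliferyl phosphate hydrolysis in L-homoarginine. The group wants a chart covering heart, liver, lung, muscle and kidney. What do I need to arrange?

My main concern is kidney. I could easily chart everything that survives heat and inhibitor as reporter, but mouse kidney can keep plenty of native activity through both. That would make a selective promoter look leaky. The evidence is limited to small groups of male C57BL/6 mice and gives me no value to subtract, so I need my own baseline.

I will order several extra mice for vehicle injection and process all their organs with the rest. Before homogenizing, I must fix a piece of each organ for whole and section staining, including a known positive tissue.

I will convert slopes using placental phosphatase standards, divide by protein, and plot treated mean minus vehicle mean for each organ, with confidence intervals. Kidney counts as expressing only if it exceeds vehicle and staining or reporter mRNA agrees. If both groups read similarly high and nothing stains, I will exclude it as background and explain that weak expression could be hidden.

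Silent organs need vector genome qPCR, because I cannot test a promoter where it never arrived.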